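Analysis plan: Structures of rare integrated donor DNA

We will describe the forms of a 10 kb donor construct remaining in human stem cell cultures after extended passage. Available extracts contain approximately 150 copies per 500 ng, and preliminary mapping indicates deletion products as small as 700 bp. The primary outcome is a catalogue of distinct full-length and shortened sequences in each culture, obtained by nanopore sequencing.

Pre-amplified templates bearing unique molecular identifiers will undergo four ten-cycle rounds of long-range PCR, with ten-minute extensions at 65°C. Each intervening 1.0× bead cleanup will be eluted in 30 µl, of which 10 µl will enter fresh mix. We will omit initial size fractionation because this schedule should provide sufficient library material across the whole length range. Extrapolating assumed efficiencies over 40 cycles greatly overpredicts short-product dominance under these conditions. As supporting evidence is limited, we will inspect band patterns and check deduplicated lengths against limiting dilution, fractionating only if long products are lost.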